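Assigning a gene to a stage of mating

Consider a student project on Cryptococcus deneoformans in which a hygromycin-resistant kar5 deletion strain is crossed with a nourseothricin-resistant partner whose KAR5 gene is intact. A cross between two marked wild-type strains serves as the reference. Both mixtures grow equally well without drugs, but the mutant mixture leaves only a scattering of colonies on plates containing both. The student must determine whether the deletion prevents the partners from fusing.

Sparse plates can reflect either failed fusion or failed growth afterward. Although this species can form dikaryons, its nuclei frequently unite early, and one parent lacking KAR5 can reduce recovery to around a quarter of normal. The stages must therefore be measured separately.

Repeat the crosses together, adding one between two mutants and extra plates with three to four times the inoculum. Calculate each dilution-corrected frequency as double-resistant colonies over total colonies. Its ratio to the reference is the recovery, R.

Most importantly, observe fusion without demanding growth. After 24 hours of mating with one fluorescent parent, examine roughly 100 pairs linked by conjugation tubes. The proportion in which both cells glow, divided by the reference proportion, is F.

A small F identifies defective fusion. An F near one with a small R points to subsequent loss, and R/F estimates relative outgrowth when pairing rates match. Because this conclusion is indirect and few backgrounds have been examined, look for products with unfused nuclei and watch whether they grow.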